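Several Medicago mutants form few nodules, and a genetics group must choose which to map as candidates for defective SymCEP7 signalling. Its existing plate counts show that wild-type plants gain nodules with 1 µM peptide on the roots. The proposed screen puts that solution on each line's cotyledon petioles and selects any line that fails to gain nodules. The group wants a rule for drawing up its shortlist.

Define each line's response as D = mean nodules with peptide − mean nodules with water. Failure to gain nodules is informative only where wild-type D is positive.

That sign depends on dose and route together. The endodermis holds back most root-applied peptide, whereas petiole delivery avoids it, probably increasing receptor exposure. On petioles, wild-type D is positive from 10 pM to 10 nM, indistinguishable from zero at 100 nM, and negative at 1 µM. The proposed screen would therefore shortlist even normal plants.

The rule must start with calibration. Compare wild type at each tenfold dose from 1 pM to 1 µM with water, using two-sided tests and about 24 plants per dose. Apply 10 µl at four days old and top up daily for five days. Because the susceptible root zone responds for only about 48 hours, begin no later than inoculation.

Then screen at a confirmed promoting dose, normally 10 nM, alongside wild type and the unresponsive receptor mutant cra2. Count early and at 14 days. Shortlist lines whose response is reproducibly smaller than wild type's, testing the genotype-by-treatment interaction in a count model to allow for their lower baselines.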